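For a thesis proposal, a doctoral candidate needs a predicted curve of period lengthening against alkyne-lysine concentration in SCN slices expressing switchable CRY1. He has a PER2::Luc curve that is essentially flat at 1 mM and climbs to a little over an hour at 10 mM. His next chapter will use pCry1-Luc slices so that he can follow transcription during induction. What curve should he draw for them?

Write a slice's period as T = B + R(d), where B is its baseline and R(d) is its response to dose d. Subtracting the pretreatment period removes B. Two lines can therefore agree on B and still differ in R.

R arises as added CRY1 acts with its partners, including PER2. In PER2::Luc that partner is a fusion protein, whereas in pCry1-Luc it is unmodified. Each line thus needs its own curve, and redrawing the old one assumes an equality that nothing guarantees.

Define the gap G so that R(new) = R(old) + G. Algebra cannot supply G, but the fusion line tends to be the weaker responder, and 0.7–1 h is a reasonable starting value over 1–10 mM.

Substitution gives about two hours at the top dose, close to a doubling. At 1 mM it gives most of an hour, so the flat portion becomes a clear response that he should plan to measure. Rescaling alone would miss this.

G is weakly established, and altered binding remains a hypothesis. He should estimate it by treating both lines in parallel from one virus stock.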